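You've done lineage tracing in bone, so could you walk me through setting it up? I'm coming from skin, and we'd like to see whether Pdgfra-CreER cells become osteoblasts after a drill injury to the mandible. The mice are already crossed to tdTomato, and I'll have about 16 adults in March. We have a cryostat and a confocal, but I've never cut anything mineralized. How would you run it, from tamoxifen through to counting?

I'd label first, wash out, then drill and count Tomato-positive osteoblasts in decalcified frozen sections. The main catch is that Pdgfra-CreER can label existing osteoblasts and osteocytes, so you need a baseline. Use two mice for practice, three as uninjured baselines collected on surgery day, four each at days 7 and 21, and three as injured, oil-only controls for leak.

Give tamoxifen at 75 mg/kg IP in corn oil daily for five days, then wait two to three weeks so residual drug doesn't label cells responding to injury. Under your approved anesthesia and analgesia, drill a 0.8 to 1 mm hole in the ramus with saline irrigation, clear of the tooth roots. Provide soft food and keep the opposite side for comparison.

Fix hemimandibles in 4% PFA overnight at 4°C. Decalcify in 14% EDTA, pH 7.4, rocking in the cold and dark for two to three weeks, with changes every two days, until pliable. Avoid acid and paraffin, which damage Tomato fluorescence. Sink in 30% sucrose, embed in OCT and cut at 10 to 12 microns onto adhesive slides. It should cut much like skin, but Kawamoto tape helps if sections tear or lift. Practice on spare jaws before March.

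Stain for Osterix in far red, with DAPI, since a nuclear marker makes scoring easier and bone autofluoresces in green. Confirm mature osteoblasts with osteocalcin on adjacent sections. Take confocal stacks from three to five evenly spaced sections, checking overlap in single planes. Count blind, reporting the percentage of Osterix-positive cells on new bone surfaces that carry Tomato, and score osteocytes in new bone separately. Aim for a few hundred cells per animal, with each mouse as one replicate.

A clear rise over baseline supports recruitment from Pdgfra-positive precursors. If baseline osteoblasts are already heavily labeled, you can claim a lineage contribution, but separating the sources would need a comparison with an osteoblast CreER line.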